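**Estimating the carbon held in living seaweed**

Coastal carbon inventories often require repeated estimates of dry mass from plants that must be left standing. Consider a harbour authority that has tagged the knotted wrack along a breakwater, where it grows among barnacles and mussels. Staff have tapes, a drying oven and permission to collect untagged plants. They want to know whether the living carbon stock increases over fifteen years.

Choose a dimension that stays measurable under heavy fouling. Maximum circumference predicts clean plants' mass best, but settled mussels enlarge it, and separating shoots bound by their threads breaks them. Instead, record length, L, and circumference, c, 2–3 cm above the holdfast. Calibrate ln(dry mass) = a + b ln(L × c) on cleaned, untagged plants, back-transform with a bias correction and multiply by the measured carbon fraction. The poorer fit buys comparability between years. These fouling effects remain unquantified, so check them by measuring spare plants before and after cleaning.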